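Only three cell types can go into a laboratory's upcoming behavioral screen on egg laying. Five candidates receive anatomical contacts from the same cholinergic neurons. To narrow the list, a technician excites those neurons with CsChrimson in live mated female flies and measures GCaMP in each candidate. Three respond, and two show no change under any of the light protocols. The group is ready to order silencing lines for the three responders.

**What could this shortlist miss?**

It could omit real partners whose responses are masked by inhibition, whichever light protocol is used.

**What should precede the order?**

Reimage both silent candidates' dendrites during stimulation, after 15 minutes in 150-300 µM picrotoxin with 50 µM CGP54626. Try both ends of this provisional range. Treat driverless females identically, because the blockers unleash spontaneous activity.

**Which candidates then deserve consideration?**

Any with stimulus-locked responses absent from controls should compete with the original three. Those still silent remain unresolved and cannot be declared unconnected.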